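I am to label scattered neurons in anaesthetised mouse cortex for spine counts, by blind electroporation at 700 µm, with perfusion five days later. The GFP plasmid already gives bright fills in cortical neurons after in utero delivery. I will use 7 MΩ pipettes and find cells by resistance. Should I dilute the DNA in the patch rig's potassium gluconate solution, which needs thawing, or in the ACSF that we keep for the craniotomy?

The obvious fear is that the construct will be too dim for spines, but it already fills this kind of cell well.

What I should think about is that the pipette has two jobs. It searches outside cells, and then it opens one. Whenever a membrane is made leaky enough to admit a large molecule, the small ions around that molecule can enter too, so a liquid that is harmless outside need not stay harmless. A contact signal collected beforehand can't tell me how the cell fared.

Here ACSF would put sodium-rich fluid against the pores. That may upset the neuron's ion gradients, although nobody has tested the explanation. The practical finding, from limited work in mouse cortex, is that saline and ACSF give normal contacts and essentially no labelled cells. I would log a good day, cut empty sections, and probably blame my hands.

So I will thaw the internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. I'll add plasmid at 100 ng/µl and dye, then filter. I'll stop advancing at 8–10% above baseline resistance, release pressure and listen for a minute or two. Silent contacts get single 2–5 ms pulses of 10–200 nA, and only those that spike get electroporated.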